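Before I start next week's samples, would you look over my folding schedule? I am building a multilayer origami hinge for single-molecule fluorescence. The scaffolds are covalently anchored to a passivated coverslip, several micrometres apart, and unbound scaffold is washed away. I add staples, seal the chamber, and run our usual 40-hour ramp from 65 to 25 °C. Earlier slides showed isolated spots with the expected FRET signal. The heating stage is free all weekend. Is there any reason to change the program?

Keep your usual ramp. Long anneals become a concern when origami fold free in solution. There, folding may end within a few hours, and the finished objects can spend the remaining warm time meeting one another and forming multimers. In that setting it pays to locate the folding temperatures by light scattering, hold only there, and cool quickly.

Your scaffolds are fixed several micrometres apart, far beyond the reach of a folded hinge, and you have removed the unbound ones. The hinges cannot meet, so extra warm time cannot join them. A shorter program would mainly save time on a stage that nobody else needs, and your existing schedule already gives the signal you expect.

Prepare the slides as before, check that the chamber is well sealed against evaporation, and run the 40 hours. Then rinse out excess staples with magnesium-containing buffer and make your normal checks of spot density, bleaching steps and FRET distribution. Reconsider the schedule if you later fold the hinges in a tube and attach them afterwards.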